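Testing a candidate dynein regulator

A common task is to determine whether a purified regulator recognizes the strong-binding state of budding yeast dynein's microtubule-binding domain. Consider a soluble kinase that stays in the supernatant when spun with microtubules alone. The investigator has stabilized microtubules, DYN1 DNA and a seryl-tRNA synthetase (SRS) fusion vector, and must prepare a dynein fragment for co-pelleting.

Graft Dyn1 3097–3220 directly onto the coiled coil of SRS. Alternatively, retain the native stalk in a 3019–3309 fusion (85:82 register), cross-linked through K3077C/A3250C and handled without reducing agents. This version requires the disulfide for full strong binding.

Copying approximate boundaries is unsafe, since four residues switch the helix register. A 3015–3309 fusion, however labeled, behaves as weak 89:82 and may understate kinase binding. Its microtubule affinity is around ninefold below the graft's. Evidence for that ratio is limited, so titrate each construct against microtubules first.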